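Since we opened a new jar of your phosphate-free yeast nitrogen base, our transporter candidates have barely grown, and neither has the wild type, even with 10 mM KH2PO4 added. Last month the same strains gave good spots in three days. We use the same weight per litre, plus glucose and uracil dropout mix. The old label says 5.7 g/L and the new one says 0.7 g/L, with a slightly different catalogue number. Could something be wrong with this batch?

The batch is probably fine, but you almost certainly have the version without ammonium sulfate. Standard yeast nitrogen base contains 5 g/L of it, exactly the difference between your labels. Your cells would then have only the nitrogen in the dropout mix, which explains why the wild type struggles too and extra phosphate doesn't help. The full product name on the jar should confirm this.

Make the medium with 0.7 g/L of the new powder plus 5 g/L ammonium sulfate, keeping the glucose, dropout mix and phosphate as before. Please don't keep using 5.7 g/L, as that gives about eight times the intended salts, vitamins and trace elements. Discard the plates made that way, and repeat those assays from healthy cultures.

To check, spot the wild type on the corrected medium with 10 mM KH2PO4, alongside an old plate if you have one. Add uracil if that strain needs it. You should see good spots in two to three days.

If growth is still poor, check that the pH is around 5.5, then send us both catalogue numbers and the new lot number so we can compare formulations and investigate the batch.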